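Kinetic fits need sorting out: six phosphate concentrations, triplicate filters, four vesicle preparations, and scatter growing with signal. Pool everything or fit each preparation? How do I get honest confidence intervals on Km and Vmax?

Fit each preparation separately, because your independent sample size is four. Pooling all 72 filters as independent points gives intervals that are too narrow.

Subtract the sodium-free uptake, average the triplicates, and fit Michaelis-Menten by nonlinear regression. Since scatter grows with signal, weight by one over the predicted value squared, which suits a roughly constant percentage error. If the weighted residuals then shrink as uptake rises, use one over the predicted value instead. Avoid weights from triplicate variances, which are too unstable.

Take the logs of the four Km estimates, calculate their mean plus or minus 3.18 standard errors (the t value for three degrees of freedom), and back-transform. Do the same for Vmax. You now have geometric means with 95% intervals that include variation between preparations. Show the four individual estimates alongside them.

Check that your concentrations bracket Km, ideally from about a fifth of it to five times it. If the curves never approach a plateau, Km and Vmax will trade off, and you need higher concentrations. If just one preparation fits poorly, a nonlinear mixed model with a random effect on log Vmax is a reasonable fallback, though four preparations give only a rough variance estimate. For tighter intervals next time, add preparations, even if that means dropping to duplicate filters.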